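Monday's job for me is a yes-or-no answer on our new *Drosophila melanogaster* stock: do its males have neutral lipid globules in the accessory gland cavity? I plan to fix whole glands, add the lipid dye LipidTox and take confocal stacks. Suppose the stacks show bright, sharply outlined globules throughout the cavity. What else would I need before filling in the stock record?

A rushed score can turn poor staining into a false absence. That happens in *D. willistoni*, whose globules barely show with LipidTox until the gland is punctured. A dark cavity would therefore have to stay unknown until I had stained opened glands.

But I would be looking at bright globules, as is usual for intact *D. melanogaster* glands. The error concerns missed structures, and mine would be plainly visible. Opening glands could not change my answer. I will use the whole mounts and, with that signal, write "present."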